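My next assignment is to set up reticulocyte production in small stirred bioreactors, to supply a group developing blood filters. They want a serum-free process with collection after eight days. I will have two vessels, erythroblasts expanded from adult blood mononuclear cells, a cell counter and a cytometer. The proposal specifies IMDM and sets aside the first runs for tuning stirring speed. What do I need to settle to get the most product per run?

If I only tune the stirring, I'll be treating the base as a given. In dishes with plasma or serum, these cells enucleate about twice as well by day 8 in human plasma-like medium (HPLM) as in IMDM, and there are more of them. That advantage isn't established in bioreactors, so my two vessels should test it.

Going without serum needs care. In HPLM, serum mainly provides cholesterol, and viable counts fall within three days without a source. I'll use 10 µg/mL low-density lipoprotein, which in dishes gives yields similar to or slightly below those with serum.

I'll divide one batch between HPLM and IMDM, giving each the lipoprotein, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Density and stirring will match, with refreshes on days 3 and 6. I'll keep erythropoietin throughout, since I only know it can be dropped early with serum.

On day 8, I'll compare cell count times enucleated fraction, leaving extruded nuclei out. If both disappoint, I'll examine cells and supplements. If HPLM yields more and other donors confirm it, I'll adopt it and then tune stirring.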